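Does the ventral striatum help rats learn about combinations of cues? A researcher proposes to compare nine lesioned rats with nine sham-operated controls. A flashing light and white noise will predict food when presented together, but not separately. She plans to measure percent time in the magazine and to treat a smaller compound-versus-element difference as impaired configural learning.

**1. Which feature of this design would catch a specialist's eye?**

It rests a small positive-patterning experiment on one measure. In this task, a small group can show learning in time without entries, or in entries without time. Rats with ventral striatal lesions can also fall far below controls in time while neither group clearly solves the problem in entries. Her conclusion could therefore depend on what she scores.

**2. What should she analyze?**

She should present compound-minus-element differences in entries, percent time and latency for individuals and groups. For an additional index, she can subtract latency from cue duration, standardize the three trial-level measures within each rat, and take that rat's first principal component, with higher values meaning stronger responding.

**3. If the lesion effect disappears in that component, was learning spared?**

That does not follow, and a surviving effect would not prove a deficit either. Whether the component can tell response style from learning remains an open question. She should add an independent assay, such as testing whether the rats will work for the compound over its elements, before interpreting the lesion.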